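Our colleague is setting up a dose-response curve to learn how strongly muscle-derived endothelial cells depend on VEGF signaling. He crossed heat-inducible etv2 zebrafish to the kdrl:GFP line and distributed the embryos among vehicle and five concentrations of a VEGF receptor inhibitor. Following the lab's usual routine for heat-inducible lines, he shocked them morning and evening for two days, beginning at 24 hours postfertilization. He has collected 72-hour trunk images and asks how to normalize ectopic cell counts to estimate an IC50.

The vehicle group received four Etv2 inductions about 12 hours apart, so it probably has no response to normalize against. Etv2 is normally transient. A single induction gives robust ectopic kdrl:GFP, but four leave essentially none, weaken the reporter in normal vessels and cause cardiac edema. Empty trunks could therefore be mistaken for drug action, or a flat curve for VEGF independence.

He should open the vehicle images first and fit nothing if they are blank. Because the evidence for this loss is only qualitative, he should then compare one, two and four shocks without drug, starting at 24 hours and scoring at 72. Equally heated siblings without inducible etv2 will reveal any effect of heat itself.

He can then repeat the dilution series after one 30-minute shock at 38.5°C, divide counts by the vehicle mean and fit the curve, scoring native vessels and health separately.

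Any follow-up in human cultures should also include days of continuous ETV2, with and without withdrawal, because sustained induction can convert those cells.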